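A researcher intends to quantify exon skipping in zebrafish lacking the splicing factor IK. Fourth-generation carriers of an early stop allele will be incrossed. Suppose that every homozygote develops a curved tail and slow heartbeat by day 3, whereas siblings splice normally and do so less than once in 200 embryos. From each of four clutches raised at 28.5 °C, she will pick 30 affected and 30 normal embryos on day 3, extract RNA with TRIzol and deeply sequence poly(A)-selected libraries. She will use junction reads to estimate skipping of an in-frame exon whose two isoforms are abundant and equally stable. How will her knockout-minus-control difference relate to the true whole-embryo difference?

Let's start with who ends up in each tube, since we are sorting by appearance and interpreting by genotype. Every homozygote is affected by day 3, so none enters the normal pool. That pool contains heterozygotes and wild types, but both splice normally, giving us the right baseline.

The affected pool can pick up deformed siblings, and that error runs only one way, so it won't cancel. Out of 800 embryos, we expect 200 homozygotes and fewer than three affected siblings among the other 600. That is under about 1.5% contamination, or less than half an embryo per pool of 30 on average. If each embryo contributes similar amounts of this transcript, a true difference of 40 percentage points would read as about 39.4 at worst on average. Siblings would have to contribute many times more of the transcript than mutants do for the dilution to become serious.

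Next, do the two isoforms get counted fairly? They are equally stable and the exon is in frame, so selective decay isn't hiding the skipped form. Poly(A) selection can favour 3′ ends, but we compare junctions at the same place in the same gene, using RNA prepared alike. Provided we allow for inclusion having two junctions and skipping only one, the remaining bias should be small.

Finally, sick mutants may have different tissue proportions or be developmentally delayed. That matters if we want to say IK acts directly on this exon, but it is part of the whole-embryo difference we set out to measure.

Her knockout-minus-control estimate should therefore closely match the true whole-embryo difference in direction and size. Missorting should shrink it by only around 1% of its value, probably less than the variation among clutches, so sorting by phenotype is adequate here.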